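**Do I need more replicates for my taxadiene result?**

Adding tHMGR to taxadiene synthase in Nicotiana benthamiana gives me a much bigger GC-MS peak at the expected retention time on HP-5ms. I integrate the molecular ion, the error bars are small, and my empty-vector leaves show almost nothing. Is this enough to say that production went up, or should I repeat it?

More repeats would reproduce any misidentification. HMGR, and tHMGR above all, boosts an endogenous benthamiana metabolite that emerges just before taxadiene with the same ions at m/z 272, 257, 122 and 107. Your peak can swell while taxadiene stays flat.

Spend your next plants on tHMGR without synthase, and run everything in full scan. A peak in that control, with extra ions at 218, 203, 175 and 147, gives the metabolite away. If your combined samples contain it too, resolve the two chromatographically and integrate only taxadiene. Until then, the increase is unproven.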